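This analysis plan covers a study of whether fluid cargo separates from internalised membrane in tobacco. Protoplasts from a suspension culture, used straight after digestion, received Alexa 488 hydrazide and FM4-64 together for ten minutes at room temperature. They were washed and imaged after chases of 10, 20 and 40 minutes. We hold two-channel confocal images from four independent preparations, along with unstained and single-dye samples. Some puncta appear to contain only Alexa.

A brief warm pulse can mislead when a cell wall holds one dye back longer than the other, and that situation calls for loading both on ice before warming. Fresh protoplasts have no wall, so both dyes meet the plasma membrane essentially on addition. We will therefore analyse the existing warm-pulse images in the usual way.

1. We will code the files to hide chase time and exclude ruptured cells or those with dye flooding the cytoplasm.
2. We will set thresholds from the unstained samples and measure bleed-through from the single-dye samples, applying the same corrections throughout.
3. We will check channel registration and confirm that particles have not moved between channels, since displacement can split one endosome into two apparently single-labelled spots.
4. We will mask the bright plasma membrane and detect Alexa-positive puncta in the cytoplasm, then score each for FM4-64 above local background.
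5. For every cell, we will calculate co-occurrence as double-labelled puncta divided by all Alexa-positive puncta. Pearson's coefficient will be listed separately, because compartments can contain both dyes in very different proportions.
6. We will average cells within each preparation and compare chase times with preparation as a blocking factor, reporting differences and confidence intervals.
7. We will repeat the scoring at somewhat higher and lower thresholds to see whether faint membrane signal accounts for the Alexa-only spots.

If co-occurrence falls with chase time and the fall survives these checks, we will read it as evidence that fluid and membrane labels separate after uptake. Consistently high values will indicate shared compartments over the period observed. A stable Alexa-only population will be reported as a distinctly labelled pool whose origin needs compartment markers to resolve.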